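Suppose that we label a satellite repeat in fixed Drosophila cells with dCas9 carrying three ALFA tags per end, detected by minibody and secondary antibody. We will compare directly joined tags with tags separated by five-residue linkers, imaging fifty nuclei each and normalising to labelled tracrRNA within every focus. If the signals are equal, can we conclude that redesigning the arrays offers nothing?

Differences in bound complex between slides are already covered by the internal reference.

The comparison, however, alters the spacing of binding sites while holding their number constant. A gap that is small beside the detector may change nothing, even when more sites would recruit more detectors. Both proteins here present six tags to bulky antibodies, so equality speaks only to these linkers. Dismissing all redesign could forfeit half the available brightness.

On a plant centromere repeat with this detection, short linkers add nothing measurable, whereas signal rises almost in proportion from three tags to twelve. Six per end thus doubles three per end, although twelve per end labels more weakly with higher background. Fly cells may follow suit, but need checking. Build the six-plus-six protein, apply it at the same concentration, and look for roughly twice the normalised signal, with brighter foci and no troublesome rise in background.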